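Cut the calcium-binding domain off a transporter, put it into negatively charged vesicles in low salt, and it can still seem to need calcium. Magnesium will do just as well, probably because the membranes simply need divalent ions. Take an ingredient away entirely, and you lose all its jobs, including those you never meant to test.

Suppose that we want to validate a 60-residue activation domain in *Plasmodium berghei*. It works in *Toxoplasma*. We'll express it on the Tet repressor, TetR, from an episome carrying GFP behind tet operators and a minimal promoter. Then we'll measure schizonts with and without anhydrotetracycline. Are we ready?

Again we are removing a whole ingredient, so its ordinary effects will be booked to its special one. The bound fusion is our calcium, activation by the domain is our sensor response, and whatever TetR does unaided is our membrane effect. We could validate a domain that contributes nothing.

And in *P. berghei*, TetR really can drive expression unaided, whatever the domain does in *Toxoplasma*. So we need a TetR-only line. Drop the episomes, because their numbers vary between parasites. Integrate each construct once, at the same locus, with identical promoters and reporter, and check for comparable protein levels. Measure both without drug in independent experiments, and call the domain active only if the fusion significantly exceeds TetR alone.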